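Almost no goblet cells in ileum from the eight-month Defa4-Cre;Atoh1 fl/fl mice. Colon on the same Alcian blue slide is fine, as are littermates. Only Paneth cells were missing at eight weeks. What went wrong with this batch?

Probably nothing went wrong with the batch. This cross can start out Paneth-specific, then lose secretory cells broadly in the small intestine with age while sparing the colon. Normal colon on the same slide and normal littermates argue that the loss is real.

- My best bet is this age effect. The mechanism is uncertain, but goblet and enteroendocrine cells also need Atoh1, so occasional Cre activity in stem cells, or in cells that revert to stem cells, could produce goblet-free crypts that accumulate.
- Less likely, these mice had broader recombination from early life. Check whether they share a parent, regenotype them including the deleted allele, and change breeders only if it follows one family among age-matched knockouts.
- Chronic Paneth cell loss could also cause dysbiosis and ileitis, leaving goblet cells depleted of mucin. Look for inflammation on H&E.

The quickest test is to stain adjacent sections for chromogranin A and MUC2. Loss of enteroendocrine cells too points to broad secretory loss, especially if whole crypts and their villus ribbons are affected. Preserved endocrine cells with small, weakly MUC2-positive cells favour mucin depletion. Atoh1 in situ hybridisation on the same blocks is a good fallback.

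To find the onset in your colony, include a tdTomato reporter and collect Swiss rolls at two, four and eight months, repeating the stains and looking for fully labelled ribbons. If you need Paneth-only loss, use young mice validated by staining, and corroborate with Cre-activated diphtheria toxin A ablation.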